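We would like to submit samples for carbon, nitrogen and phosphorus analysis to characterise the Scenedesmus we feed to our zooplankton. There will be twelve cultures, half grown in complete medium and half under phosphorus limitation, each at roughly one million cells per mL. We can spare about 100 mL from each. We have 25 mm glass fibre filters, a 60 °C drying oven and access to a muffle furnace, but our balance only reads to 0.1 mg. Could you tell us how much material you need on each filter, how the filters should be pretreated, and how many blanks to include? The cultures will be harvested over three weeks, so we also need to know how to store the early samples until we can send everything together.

Please prepare two filters per culture, one for carbon and nitrogen and one for phosphorus, plus a spare of each. About 20 to 25 mL per filter should provide a suitable 0.2 to 0.5 mg of carbon. Record exact volumes and cell counts. Weighing is unnecessary for elemental ratios.

Precombust all filters at 450 °C for four hours. Soak those for phosphorus in dilute hydrochloric acid, then rinse thoroughly with ultrapure water. After filtering, briefly rinse the cells with medium lacking nitrogen and phosphorus.

Include three blanks per analysis for each medium, spread across harvests, using cell-free medium and identical rinsing.

Dry overnight at 60 °C and store in a desiccator, where they will keep for months. Use precombusted foil for carbon and nitrogen filters and acid-washed vials for phosphorus.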